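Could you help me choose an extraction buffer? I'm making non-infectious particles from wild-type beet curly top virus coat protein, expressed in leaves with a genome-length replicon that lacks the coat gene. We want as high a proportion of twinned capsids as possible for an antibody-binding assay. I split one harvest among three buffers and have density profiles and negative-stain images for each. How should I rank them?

Most people would pick the buffer with the most pairs, but that could simply select the one that best preserves doubles. These are two distinct isometric shells lying together, which even wild-type protein makes with full-length DNA. They band like geminates and appear to come apart easily.

First, agree on reference images. Require a straight dividing line across the entire width for a geminate (G). Label pairs with two rounded contours as doubles (D) and lone shells as singles (I), and note unreadable particles separately.

Next, score all three samples blind, keeping everything except the buffer constant. Rank them by G/(G + D + I), and report G/(G + D) alongside. Don't rank on the second ratio alone, because splitting doubles raises it without adding any geminates.

Finally, since this counting scheme is unvalidated, compare class averages from your best sample with a known geminate structure. I wouldn't rely on a half-length DNA control here, as curtovirus protein may give no recoverable particles with it.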